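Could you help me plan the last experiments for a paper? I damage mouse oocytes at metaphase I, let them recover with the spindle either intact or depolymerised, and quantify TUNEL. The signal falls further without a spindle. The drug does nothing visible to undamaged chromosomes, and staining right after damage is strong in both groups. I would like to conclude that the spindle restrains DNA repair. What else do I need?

Chromosomes can lose TUNEL signal while remaining broken. When damaged oocytes recover without microtubules, their bivalents become disorganised, and labelling can sink below that of cells that really are repairing. Treat your extra drop as probable under-detection.

Your controls cannot exclude this. The structural change needs damage and spindle loss together, and it emerges during recovery. One control lacks the damage, and the other lacks the recovery period. Here is what I would do.

1. Repeat the experiment with undamaged, freshly damaged and recovered oocytes, each with and without drug. Set aside part of every group for comets.
2. Look at architecture before brightness. Count the fraction of bivalents that are cruciform and the fraction with normal cohesin (SMC3) and condensin (SMC4) axes. Do not trust an intensity comparison between groups that differ on these scores.
3. Run comets, above all on damaged oocytes that recovered in the drug. This is your most important addition, because the readout follows lysis and needs no labelling enzyme. Alkaline conditions also reveal single-strand lesions, so include neutral conditions if the paper concerns double-strand breaks.
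4. Express what remains as (recovered − undamaged)/(freshly damaged − undamaged), separately by assay and replicate. Your conclusion survives only if comets also show less remaining without a spindle. Persistent tails with dim, disordered bivalents point to damage that went unlabelled.
5. Quantify phosphorylated MDC1 on chromosomes relative to poles. Microtubules are needed to bring the repair-promoting CIP2A–MDC1–TOPBP1 complex to chromosomes, so expect a weaker rise after damage, which makes faster repair unlikely. Compare with taxol, which stabilises microtubules and lessens the disruption.

If you cannot collect more oocytes, examine your existing spreads for disorganisation. Report the decrease, explaining that it probably reflects poorer labelling of altered chromosomes and establishes neither better nor worse repair.

Restricted enzyme access is an inferred explanation, and the evidence concerns nocodazole. If you used another drug, these steps will test whether it behaves similarly.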